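GFP stripped of its lysines is oddly scarce in yeast, I read today. The change is meant to spare stalled protein chains from disposal so that their aggregates can be seen, but it possibly spoils folding too, and plain extracts show none. What I take from this is that an edit aimed at one property can damage another on which the readout depends.

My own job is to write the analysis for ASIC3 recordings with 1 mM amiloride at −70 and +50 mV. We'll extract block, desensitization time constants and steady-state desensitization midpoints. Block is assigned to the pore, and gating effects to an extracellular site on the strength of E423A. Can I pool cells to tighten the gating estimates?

E423A is my lysine removal, and normal gating is my folding. The mutant loses the drug's midpoint shift, but its own midpoint is displaced, so it may bind perfectly well and fail to respond. The yeast problem hides an effect, whereas mine could misplace one, so I need independent evidence of location.

Voltage supplies some. In ASIC3 the shift is around half a pH unit at −70 mV and barely a tenth at +50 mV, probably because amiloride leaves the pore. The slowing of desensitization holds at both. A pooled shift would describe neither voltage.

I'll fit drug and concurrent control curves at each voltage, leaving slopes free, and compare the control-minus-drug midpoints. Block and time constants will each get their own voltage comparison before I pool anything.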